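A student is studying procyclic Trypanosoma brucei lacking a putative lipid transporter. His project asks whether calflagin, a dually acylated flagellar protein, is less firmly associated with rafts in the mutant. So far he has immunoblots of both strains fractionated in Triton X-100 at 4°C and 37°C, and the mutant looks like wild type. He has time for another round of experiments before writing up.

He should add an extraction near 20°C and compare the strains there.

Question 1. Why would repeating the original conditions be insufficient?

Answer. Both can saturate. Loosely and tightly associated calflagin may pellet alike at 4°C and dissolve alike at 37°C. In between, a loose association can fail while a tight one persists.

Question 2. How should he set up the comparison?

Answer. Because 20°C has not been widely validated, he first tests wild type over a range and picks the temperature at which solubilization barely begins. He commits to it before examining the mutant. Both strains then receive 10 minutes in 1% Triton under close temperature control, with the two extremes kept as checks. He calculates pellet/soluble ratios from background-corrected bands for at least three biological replicates and uses Welch's t-test.

Question 3. What would a smaller ratio at that temperature alone mean?

Answer. It would mean that association remains but is weaker. The cause could lie in lipids, anchoring proteins or acylation. He should confirm membrane localization by microscopy and describe detergent resistance as indirect evidence about rafts in living cells.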